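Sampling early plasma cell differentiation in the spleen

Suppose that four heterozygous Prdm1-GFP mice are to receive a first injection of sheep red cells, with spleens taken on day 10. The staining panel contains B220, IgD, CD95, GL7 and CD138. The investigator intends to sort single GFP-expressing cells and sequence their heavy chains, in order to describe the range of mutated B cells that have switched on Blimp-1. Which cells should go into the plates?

Choose cells by GL7 and GFP intensity jointly. Requiring GL7 loses a GFP-bright population with germinal center levels of mutation, most likely cells that have shed the marker while differentiating. Accepting every GFP-positive cell instead adds a largely unmutated population that is dim and GL7-negative.

Begin with B220-positive, IgD-low, CD95-positive events. Define detectable GFP against wild-type germinal center cells, then separate dim from bright. Retain both intensities among GL7-positive cells, and add the bright cells whose GL7 is low or absent. Reject GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, which are mostly unmutated on day 10. Keep GL7-low dim cells apart because their status is unsettled. Neither CD138 alone nor zone markers should be used to exclude cells.

Index-sort into 10 μl of capture buffer per well, since these cells clone poorly on feeders. Report mutation as 100 × germline mismatches ÷ bases assessed.

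These gates are practical, although better yield or purity has not been established. Use the three retained fractions as the sample, and record the size of each.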